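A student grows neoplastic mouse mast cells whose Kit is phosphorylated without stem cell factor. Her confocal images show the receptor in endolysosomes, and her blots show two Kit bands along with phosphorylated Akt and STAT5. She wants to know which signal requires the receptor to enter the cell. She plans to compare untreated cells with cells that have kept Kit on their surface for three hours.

Begin with what the blot counts. The band near 145 kDa is immature Kit. The band near 160 kDa, M, contains mature Kit both on and inside the cell. As a simple model,

dM/dt = s − kM,

where s is the supply of mature receptor and k is its average degradation rate constant.

Normally, mutant Kit enters by clathrin, carries little ubiquitin and is degraded slowly. Thus k is small, and M settles at s/k.

Now block clathrin. The receptor appears to switch to raft-dependent uptake, with heavier ubiquitination. Because k rises, M falls visibly within about three hours.

Next, approximate the signal from mature Kit as M × a, where a is activity per receptor in its current location. The student wants the change in a. A weaker signal reveals that directly only if M stays constant.

She must therefore close the raft route too. Filipin does little to Kit alone, because that route becomes important only once clathrin is blocked. The procedure follows.

1. Prepare duplicate sets of vehicle, 50 µM Pitstop 2, 1 µg/mL fresh, light-protected filipin, and both drugs added simultaneously. Incubate for three hours at 37 °C.
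2. Fix one set in 4% paraformaldehyde for 20 minutes, permeabilise, and stain for Kit.
3. Blot the other set and calculate R = (mature Kit/p85 in treated cells) ÷ (mature Kit/p85 in vehicle).
4. Require plasma membrane staining and R near one with both drugs. Expect R below one with Pitstop 2 alone.
5. Only then compare phosphorylated Akt and STAT5, each divided by its total, using filipin alone to reveal cholesterol effects.

Akt activation from endolysosomes should fall, while STAT5 activation from the endoplasmic reticulum should persist, although neither prediction is established. The rescue itself has thin support and results differ among laboratories, so she must check it. If R stays low, she should titrate filipin while monitoring membrane integrity.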